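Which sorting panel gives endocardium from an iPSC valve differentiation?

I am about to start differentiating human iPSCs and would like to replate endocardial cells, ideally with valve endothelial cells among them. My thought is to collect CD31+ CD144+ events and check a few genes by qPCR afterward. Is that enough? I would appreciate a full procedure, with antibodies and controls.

That gate is fine for generic endothelium, but for your purpose I would first try CD144+ LEPR+ CLDN5−.

In human fetal heart, LEPR RNA is enriched in endocardium, including valve endothelium. CLDN5 RNA is strong in vessels and essentially absent from endocardium. The CD31+ CD144+ product of the Cai valve protocol expresses both, and on day 6 it can be sorted into LEPR+ CLDN5− and CLDN5+ fractions that survive replating. These probably reflect endocardial and vascular cells, though a single immature population remains possible. Whether the split carries over to your line, protocol and timing is unsettled, so run a small batch first.

1. Dissociate the culture and leave the cells unfixed.
2. Stain with CD144-FITC at 1:25 (BioLegend 376510), LEPR-PE at 1:25 (R&D Systems FAB867P) and CLDN5-APC at 1:100 (AntibodySystem FHA14113). With the Cai protocol you can drop CD31, as every CD144+ cell has it.
3. Stain unfixed vascular cells known to express CLDN5, to show that the antibody works in your hands.
4. Select live CD144+ cells, and place the LEPR and CLDN5 cutoffs using fluorescence-minus-one controls.
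5. Collect LEPR+ CLDN5− cells, CLDN5+ cells and a sample of all CD144+ cells.
6. Run qPCR on all three for LEPR and CLDN5, the endocardial genes ADGRG6, ART4 and TMEM108, and the vascular genes PDGFB, A2M and PREX2. Those last six matter most, because you didn't select on them.
7. Confirm valve gene expression before claiming that valve cells are present.

Don't swap LEPR for the classic marker NPR3. Its RNA is found in chamber endocardium but is undetected in valve endothelium in both human fetal and perinatal mouse hearts.

If the six independent genes separate as predicted and the LEPR+ CLDN5− fraction improves on the pool, describe it as endocardial-enriched and scale up.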